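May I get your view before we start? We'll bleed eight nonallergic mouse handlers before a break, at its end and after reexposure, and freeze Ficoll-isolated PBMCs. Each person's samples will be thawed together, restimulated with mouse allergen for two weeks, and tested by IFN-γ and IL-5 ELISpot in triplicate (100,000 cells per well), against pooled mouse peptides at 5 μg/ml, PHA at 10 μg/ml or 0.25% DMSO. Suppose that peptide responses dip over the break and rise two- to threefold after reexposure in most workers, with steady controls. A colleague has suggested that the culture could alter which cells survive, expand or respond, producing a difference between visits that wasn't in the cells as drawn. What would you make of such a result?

Two weeks with allergen certainly changes the population. It is meant to, because mouse-specific T cells in nonallergic people are often too rare to count directly. The question is whether it could change the population differently according to the visit.

What would that take? Each person's samples are thawed together and get the same allergen, medium and time, so whatever the culture favours, it favours at all three visits. Expansion is noisy, especially from few precursors, and I wouldn't make much of a twofold change in one worker. But noise has no reason to produce a dip and then a rebound at the same visits in most of them. Time in the freezer differs, though that should give a trend in one direction. Steady PHA and DMSO wells also argue against differences in general cell fitness or background.

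Could the cells taken after reexposure simply expand better? They could, but then they already differed when you drew them, in number or readiness to respond, and that is what you want to detect. Culture may stretch or compress that difference, so I'd describe the two- to threefold rise as the response after expansion, without equating it to a frequency in blood.

I would read your result as a real change in mouse-specific T-cell reactivity, which wanes during the break and is boosted on reexposure in these workers. Go ahead with the design.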